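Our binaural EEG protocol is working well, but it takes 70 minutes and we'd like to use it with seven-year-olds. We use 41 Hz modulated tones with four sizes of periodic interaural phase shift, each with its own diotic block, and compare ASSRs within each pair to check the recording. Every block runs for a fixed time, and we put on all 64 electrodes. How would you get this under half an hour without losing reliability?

I'd replace the four diotic blocks with one and cut down the electrodes. Pairing is an imperfect check anyway, since switching at envelope minima puts a harmonic of the switching response at 41 Hz, which may inflate the ASSR in a good recording. Judge each block by its rejection rate and the noise in neighboring nonharmonic bins. One diotic block still gives a clean ASSR and confirms that nothing appears at the switch rate.

Use Cz, FCz, both mastoids and a ground, which should take five to eight minutes. Five blocks of about three minutes, plus short breaks, then bring you to roughly 27 minutes. Split them into interleaved one-minute runs so that restlessness affects all conditions equally.

Stop each condition at a preset residual noise level, with a two-minute minimum and an overall recording cap of 18 minutes. Avoid stopping at the first significant result, which inflates false positives. If time is still short, keep just two phase shifts, one large and one intermediate, unless you need the whole curve.

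Test the plan first by reanalyzing your existing data with those electrodes and durations, checking split-half agreement, then pilot it in a few children. Their recordings are noisier and their ASSRs near 40 Hz are often smaller, so adult pass criteria may reject good data. If you want to keep comparing ASSRs across conditions, pilot modulation at 82 Hz, where switching harmonics should be much weaker. A silent cartoon helps keep children still and awake.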